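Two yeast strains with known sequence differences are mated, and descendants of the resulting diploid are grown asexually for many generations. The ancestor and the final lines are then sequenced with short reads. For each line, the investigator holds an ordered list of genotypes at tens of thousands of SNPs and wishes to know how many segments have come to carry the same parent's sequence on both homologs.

Begin with M heterozygous markers, each miscalled with probability e. If errors were independent, false runs of k markers would number roughly M × e^k, and two or three in agreement would seem convincing. But nearby markers lie on the same reads, so one alignment error can affect them all. False short runs are therefore commoner than this predicts, and extra depth repeats the bias. Since true events are rare, the count can be inflated even at 70x with unique mapping and indel realignment.

A local error is less likely to cover many markers, which suggests a minimum marker count. Start at ten, before merging runs, and exclude anything shorter unless separately confirmed. With spacing d, the minimum span is about (k − 1) × d, so some real conversions are sacrificed.

Ten itself cannot be derived, and its empirical support is narrow. Meiosis supplies the calibration: homozygous sites must segregate 4:0, while heterozygous sites give 2:2 or occasionally 3:1. Sequence four-spore tetrads from several of the lines, compute the contradicted fraction at each k, and take the lowest k from which it stays zero. With no failures among n independent tracts, the 95% upper error bound is about 3/n.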